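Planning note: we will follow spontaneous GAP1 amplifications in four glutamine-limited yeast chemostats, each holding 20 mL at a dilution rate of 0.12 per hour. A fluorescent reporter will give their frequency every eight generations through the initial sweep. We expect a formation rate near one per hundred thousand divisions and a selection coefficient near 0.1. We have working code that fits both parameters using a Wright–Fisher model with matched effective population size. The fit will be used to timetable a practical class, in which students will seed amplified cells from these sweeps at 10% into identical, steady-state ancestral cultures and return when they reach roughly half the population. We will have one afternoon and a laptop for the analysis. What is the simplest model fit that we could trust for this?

The class needs only the time for amplified cells to rise from 10% to 50%. The odds must increase ninefold, so a selection coefficient near 0.1 implies about ln(9)/0.1 = 22 generations.

A chemostat has overlapping generations and nutrient feedback, which Wright–Fisher omits. At steady state, however, dilution fixes average growth, and a modest advantage gives nearly the same frequency curve in either description. An explicit nutrient model would add parameters that these data could hardly constrain.

Formation rate and selection could trade off in the fit, but formation mainly sets when the sweep appears, while selection sets its steepness. The rise from 10% to 90% spans about ln(81)/0.1 = 44 generations, giving 44/8, or five to six, readings per vessel. At the class's starting frequency, new formation near 0.00001 is negligible beside selection of about 0.1 × 0.1 × 0.9 = 0.009 per generation. Drift is also negligible with so many seeded cells.

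Transfer to the class is well supported because the cells come from these sweeps and return to identical conditions. Their competitors could differ, since other adaptive mutants may accumulate during evolution, whereas the students' cultures are ancestral. That could make the class run faster than predicted, but using only the initial sweep limits the risk, and a nutrient model would not remove it.

The existing Wright–Fisher fit is therefore the one to use, with the spread among the four vessels setting the return window. Generations must be converted to hours by the same convention used in the fit. For doublings, each lasts ln(2)/0.12 = 5.8 hours, giving 22 × 5.8 ≈ 128 hours. Confidence in the model is fairly high for this purpose, and students should provisionally expect to return a little over five days after seeding.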